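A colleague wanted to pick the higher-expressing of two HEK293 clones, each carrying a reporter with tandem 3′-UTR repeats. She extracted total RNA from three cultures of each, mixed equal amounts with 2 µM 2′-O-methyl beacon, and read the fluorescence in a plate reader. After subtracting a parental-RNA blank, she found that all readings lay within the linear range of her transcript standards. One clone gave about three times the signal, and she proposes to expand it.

This fluorescence arises when beacons open on their target repeats, so it tracks the amount of transcript in the well. Inside living cells, similar concentrations can also push the target's mRNA and protein upward, which calls for minimizing the dose and checking expression against probe-free cells. Here, however, the beacon was added to extracted RNA, and it cannot have influenced what the cultures made. Her blank and standards support the usual reading. She should convert the signals with the standard curve, average the replicates, and expand the higher-expressing clone.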